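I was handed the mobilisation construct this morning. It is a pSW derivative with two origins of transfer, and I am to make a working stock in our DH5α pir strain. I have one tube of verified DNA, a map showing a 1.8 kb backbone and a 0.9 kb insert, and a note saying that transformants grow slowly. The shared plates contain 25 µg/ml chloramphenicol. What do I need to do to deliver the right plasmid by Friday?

My instinct is to select hard and watch for deletions between the origins. Deletions are possible, but that check is incomplete. Paired origins may burden the cells, and DH5α can harbour unlisted IS10. Even our shared plates could select plasmids with IS10 just ahead of cat, probably because its outward promoters improve resistance. My insert would look perfect.

So I should pour fresh plates at about 10 µg/ml before transforming, and match the broth. I will plate untransformed cells too, and go higher only if they grow. I will freeze stocks early to avoid extra passages.

What should the gel show? With enzymes that spare IS10, a good clone gives 1.8 and 0.9 kb. An affected one gains 1.3 kb, giving 3.1 and 0.9 kb, and a mixture gives all three bands. I will run some original DNA alongside, sequence a PCR product spanning the cat promoter if anything shifts, and restart from a clean clone if necessary.

The low dose has only modest evidence behind it, so every stock still gets digested.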